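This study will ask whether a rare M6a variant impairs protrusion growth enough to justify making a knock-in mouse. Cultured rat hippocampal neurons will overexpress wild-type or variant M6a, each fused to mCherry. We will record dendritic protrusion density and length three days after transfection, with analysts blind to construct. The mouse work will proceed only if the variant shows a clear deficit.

**Primary measurement.** Protrusions will be traced in mCherry. A third group will express an mCherry membrane protein that does not induce tubules, with expression and surface delivery matched across groups. DiI-C18 gives incomplete labelling of fixed M6a tubules, and phalloidin misses their distal parts in hippocampal neurons. Either stain could understate wild-type outgrowth and conceal a deficit.

**Additional labels.** Any shared outline will use NBD-C6-sphingomyelin, which fills tubules to their ends. It will remain secondary because its counting and length accuracy have yet to be established. Anti-M6a will be applied only after fixation, as one such antibody is known to collapse living tubules.

**Preservation check.** Fixation can remove or shorten protrusions. We will therefore image 5–10 neurons per group alive, exposing for thin processes, then fix and re-image them. Channels will be traced separately, and stains that miss tagged protrusions or tips will be discarded.

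**Decision rule.** If tag counts or lengths decrease in any group beyond repeat-tracing error and frame-to-frame variation, the mouse decision will rest on live imaging of all groups. Otherwise, it will rest on fixed mCherry tracings.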